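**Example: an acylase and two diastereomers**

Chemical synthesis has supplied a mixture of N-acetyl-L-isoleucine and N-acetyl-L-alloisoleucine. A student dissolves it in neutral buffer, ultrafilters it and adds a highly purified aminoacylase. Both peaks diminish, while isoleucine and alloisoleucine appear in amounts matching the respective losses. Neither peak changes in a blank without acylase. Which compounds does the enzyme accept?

An isomer's peak diminishes when it is consumed, decomposes or turns into another isomer. The last route matters in mixtures prepared with an epimerase, which can survive filtration and let a selective enzyme exhaust every component. This mixture was made chemically, and its isomers do not interconvert in neutral buffer, so no carryover test is needed. Read the data in the normal way by subtracting any loss in the blank and pairing each decrease with its product. Each compound yields its own amino acid in the expected amount, so both are substrates.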